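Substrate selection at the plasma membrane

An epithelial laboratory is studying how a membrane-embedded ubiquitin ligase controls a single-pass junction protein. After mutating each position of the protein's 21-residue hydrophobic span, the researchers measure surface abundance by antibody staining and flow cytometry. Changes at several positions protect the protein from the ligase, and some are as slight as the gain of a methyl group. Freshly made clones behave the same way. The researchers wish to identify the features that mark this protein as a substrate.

The first task is to learn whether the native span is needed at all. Every substitution introduces one side chain as it removes another, and the newcomer may be what causes protection. Reading each hit as a lost contact can therefore produce a motif that does not exist, even from subtle and reproducible changes.

Begin by replacing all 21 residues with valine. Retain the anchoring residues at the boundaries, which are often tryptophans, as well as the juxtamembrane sequences and the lysines of the tail. Establish that surface abundance is close to that of the native protein. If assembly or delivery fails, the experiment cannot be interpreted.

Stain this construct, the wild type and a resistant tail truncation in parallel. With P as the geometric mean in the presence of ligase, M as that in its absence and B as that of cells lacking the junction protein, susceptibility equals 1 − (log P − log B)/(log M − log B).

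This comparison governs everything that follows. Undiminished susceptibility shows that the ligase can do without the replaced side chains, making interference the likely explanation for the hits. Loss of susceptibility favors a real requirement, more strongly if a different ligase still acts on the construct. A polyleucine version is a reasonable check on any native valines.

Next, mutate several residues on either side of the membrane, since a ligase indifferent to the helix may depend on its surroundings. Revisit the original scan using only nonpolar and weakly polar changes. A recognition site should tolerate few of them and have sensitive neighbors three, four and seven positions away, whereas interference tends to be scattered and specific to the residue introduced. If polyvaline was resistant, reinstate candidate residues in it, bearing in mind that recovery may be slight.

This approach rests on limited work with overexpressed ligases, so the outcome for a new pair must be tested. Altered tilt, register, oligomerization and localization remain unproven explanations for interference, and none of these measurements demonstrates binding.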